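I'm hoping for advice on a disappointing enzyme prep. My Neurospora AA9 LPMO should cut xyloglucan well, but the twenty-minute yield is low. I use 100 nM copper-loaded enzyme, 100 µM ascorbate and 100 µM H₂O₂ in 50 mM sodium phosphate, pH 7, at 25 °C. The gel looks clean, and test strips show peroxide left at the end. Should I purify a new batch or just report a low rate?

Before doing either, run the same batch in MOPS at pH 7 and 25 °C alongside your current mixture. Certain LPMOs inactivate early in phosphate, so an enzyme that starts at full speed can leave a poor endpoint. Their copper is also reduced about ten times more slowly. This is known from very few enzymes, so ask three questions of yours.

First, does it start more slowly? Follow peroxide continuously by electrode, lowering the enzyme to about 50 nM if necessary, and compare the earliest slopes.

Second, does it stop sooner? Continue to the plateau and add more enzyme. If leftover peroxide starts disappearing again, the first dose was inactivated.

Third, is reduction holding it back? Each reduction typically buys about twenty cuts, so even strong inhibition may cost nothing. Try 25–800 µM ascorbate, then lower the xyloglucan separately. If phosphate falls further behind as either decreases, suspect limiting reduction. Anaerobic stopped-flow fluorescence measures that step directly.

Give the initial rate and total turnover for each buffer, and avoid multiplying your existing result by ten.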